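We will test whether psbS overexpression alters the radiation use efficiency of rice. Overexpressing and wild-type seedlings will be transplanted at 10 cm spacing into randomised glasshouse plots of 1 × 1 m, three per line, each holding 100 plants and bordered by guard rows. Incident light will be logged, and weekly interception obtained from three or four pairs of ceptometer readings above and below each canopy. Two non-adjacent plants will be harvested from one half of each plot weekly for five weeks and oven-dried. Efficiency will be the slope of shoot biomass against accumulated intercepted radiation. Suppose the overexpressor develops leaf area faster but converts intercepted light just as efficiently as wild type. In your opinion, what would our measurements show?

My first question is whether harvesting opens enough gaps to distort interception. Two plants a week removes eight of the hundred before the final harvest, or 16% of the sampled half. Taking a rough leaf area index of 3 and an extinction coefficient of 0.5, losing 8% of the leaves lowers interception from about 78% to 75%. Neighbours only 10 cm away will tiller into the gaps, both lines are thinned alike, and the intact half is available for readings. That is too small and too evenly shared to create a meaningful difference in slope.

I also wonder about saturation, because such dense canopies will close within weeks. That shrinks the overexpressor's interception advantage later on, but accumulated intercepted radiation keeps rising, so the slope remains measurable. Weekly readings should follow closure adequately if interpolated, leaving errors of perhaps a few percent.

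I would expect the overexpressor to intercept a larger fraction of light early, accumulate more intercepted radiation and have more shoot biomass on a given date, with interception converging as the canopies close. Plotted against accumulated intercepted radiation, both lines should fall along essentially the same line, with the overexpressor further along it. Your measurements would show faster growth with no detectable change in radiation use efficiency.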